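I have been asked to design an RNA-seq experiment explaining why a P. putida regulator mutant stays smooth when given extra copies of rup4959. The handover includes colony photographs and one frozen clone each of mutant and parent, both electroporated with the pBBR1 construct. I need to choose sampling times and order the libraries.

First I will remake both strains by triparental mating, using an E. coli donor and pRK600 helper. Unlike conjugation, electroporation reportedly rearranges this plasmid, so I could end up profiling a broken cyclase. The evidence is slim, which makes digesting the recovered plasmid beside the original worthwhile. I will cure the clones without selection, confirm loss by extraction, mate verified plasmid back in, and score at least 50 exconjugants each after 48 hours at 30°C. Libraries can wait until smoothness persists and complementation reverses it.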